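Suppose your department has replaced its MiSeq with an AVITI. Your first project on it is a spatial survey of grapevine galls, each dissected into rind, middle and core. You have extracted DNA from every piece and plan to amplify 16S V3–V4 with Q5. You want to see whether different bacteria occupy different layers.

Whichever machine reads them, standard libraries will be mostly chloroplast. You can nearly abolish that signal, without blockers, by making the reverse primer's last base mismatch chloroplast while matching bacteria. But expect Q5 to trim that base away and bring chloroplast back. So specify a phosphorothioate linkage between the last two bases on your first order, or switch to non-proofreading Taq. Findings are not uniform across labs, so pilot each layer against standard primers. Once suppression is confirmed, and only then, provisionally anticipate 30–90% bacterial reads, with the rest chiefly mitochondrial.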